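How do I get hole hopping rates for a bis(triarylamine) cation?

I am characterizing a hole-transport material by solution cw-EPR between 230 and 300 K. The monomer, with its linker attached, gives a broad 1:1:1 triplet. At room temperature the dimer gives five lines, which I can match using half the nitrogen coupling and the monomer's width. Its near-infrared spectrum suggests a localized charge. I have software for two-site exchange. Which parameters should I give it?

Most people would enter the nitrogen coupling and the monomer's apparent width, then vary the rate. But that width includes unresolved aromatic protons, whose couplings are also averaged by hopping. Freezing it makes simulations too broad, so fits may fail or return rates that are too high. Your five-line match is no reassurance, because proton narrowing can mask the broadening from hopping that is still short of the fast limit.

Get frozen-solution ¹H ENDOR for monomer and dimer, and check that they agree. Extract isotropic couplings by simulating those spectra, and use DFT values only if they reproduce the data. Give each site its nitrogen and its most strongly coupled protons, active only while the hole is there.

Then turn exchange down to a negligible rate and refit the monomer's leftover width at every temperature. Otherwise, the protons get counted twice. Fix those widths and fit only the dimer's rate, skipping temperatures where a similar-sized delocalized dimer shows tumbling broadening.

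This has not been widely tested, so run it with and without protons to find your own bias.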